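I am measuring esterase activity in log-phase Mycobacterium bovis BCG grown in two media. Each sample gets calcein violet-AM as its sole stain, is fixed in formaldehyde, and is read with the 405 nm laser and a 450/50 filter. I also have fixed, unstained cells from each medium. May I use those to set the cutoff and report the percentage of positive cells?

Setting cutoffs on unstained cells is standard, but it can undercount live cells when Sytox green is present, because their background uptake makes them look damaged. Your samples contain only calcein, so that problem cannot arise. Go ahead as you proposed.

For each medium, place the cutoff at the upper edge of its unstained population and apply it unchanged to the stained samples. Report the percentage above it as esterase-positive, which does not establish that the cells can regrow. Calcein survives formaldehyde, so you need no correction for fixation.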